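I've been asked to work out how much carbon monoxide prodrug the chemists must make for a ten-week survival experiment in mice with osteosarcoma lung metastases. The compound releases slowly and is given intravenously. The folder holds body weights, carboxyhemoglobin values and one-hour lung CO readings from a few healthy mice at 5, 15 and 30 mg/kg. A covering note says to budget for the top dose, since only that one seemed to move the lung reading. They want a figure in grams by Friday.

The dose behind this order was picked from total lung CO, and untreated lung already holds nearly 10 pmol/mg of its own. With scatter of one or two between mice, a useful transient addition could be invisible. The bottom dose might work, in which case I'd order six times too much and overexpose animals for ten weeks. Nothing in this folder measures benefit, so I need that first.

1. I'll use the healthy mouse data for tolerability. Carboxyhemoglobin won't choose the dose either, because it can stay low at effective doses.

2. I'll request a three-week pilot in the osteosarcoma model, starting with about six mice per group. Each dose gets its own CO-depleted product as a control. This comparison matters most, because it shows whether the released CO does anything.

3. I'll include 5 mg/kg three times weekly alongside 15 mg/kg once weekly. Splitting may help, but the evidence is thin enough that I want concurrent groups.

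4. We'll image weekly, and I'll fit log(signal) = a + b×day + c×treatment + d×day×treatment by generalized estimating equations, clustered by mouse. A negative d means slower growth.

5. Before seeing any images, I'll write down the rule: we take the lowest tolerated dose whose 95% interval for d is below zero and whose effect is worth having. If we want signal halved relative to control over three weeks, that means about −0.033 per day in natural logs.

6. I'll check against lung histology and a downstream marker such as nuclear SP1. The marker is only supporting evidence, since it isn't validated for choosing doses.

Then the grams needed are dose in mg/kg × body mass in kg × injections per mouse × mice ÷ 1,000, plus control material and losses. On Friday I'll send the pilot quantity and a provisional range for the rest. Lung CO stays descriptive unless it proves to track response.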